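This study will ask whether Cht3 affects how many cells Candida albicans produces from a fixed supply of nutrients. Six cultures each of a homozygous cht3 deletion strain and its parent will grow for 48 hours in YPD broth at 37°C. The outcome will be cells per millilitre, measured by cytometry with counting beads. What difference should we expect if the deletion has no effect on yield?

A hasty analysis would report a yield defect where none exists. The mutant clusters in YPD broth, remaining clustered into stationary phase at 37°C, and each cluster is one event. If its particles averaged four times as many cells as the parent's, equal yields would give about a quarter as many events.

We will therefore score a few hundred particles from every culture under the microscope, blind to strain, and calculate m as cell bodies divided by particles.

Starting suspensions need the same check. If the mutant clusters, we will first try Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v), where its defect is not evident at 30°C. Both strains will grow there for 24 hours and for 14 more after restreaking, then be collected, washed and resuspended in PBS. Identically washed 30°C broth cultures will provide the clustering control, and any remaining clusters will be corrected for.

Separation at inoculation cannot be assumed to last through growth in broth. The primary outcome will be events per millilitre multiplied by each culture's final m.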